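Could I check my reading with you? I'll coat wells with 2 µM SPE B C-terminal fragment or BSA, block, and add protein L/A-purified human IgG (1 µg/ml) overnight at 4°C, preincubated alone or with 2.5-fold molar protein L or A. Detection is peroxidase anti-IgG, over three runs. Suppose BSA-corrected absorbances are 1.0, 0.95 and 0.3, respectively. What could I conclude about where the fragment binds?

Let's start with where the competitors sit. Protein A binds mainly at the CH2-CH3 junction of Fc, while protein L binds the variable domain of many kappa light chains. We have about 70% inhibition with A and essentially none with L.

Could we simply have too little L? Our IgG is about 7 nM, so each competitor is about 17 nM. Protein L has several binding domains and binds suitable intact IgG with roughly nanomolar avidity, so we'd expect substantial occupancy after preincubation. The 2 µM coating solution has been washed away and isn't the competing concentration. L could still miss a Fab site far from its own, but our argument rests mainly on the positive result with A, which works at the same dose.

Now, protein A also binds the Fab of VH3-family antibodies. For that to explain our result, those antibodies would have to supply most of the signal, and A would have to cover their Fab arms efficiently. At this low concentration, the stronger Fc interaction should dominate, so that's the less likely explanation.

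We should also ask whether A merely hides captured IgG from the detection antibody. Assuming a polyclonal anti-IgG, many epitopes remain available, and spare protein A domains could even capture conjugate and raise the signal. A 70% loss through masking is therefore unlikely, and we can check it by adding A to directly coated IgG.

So we can reasonably conclude that the C-terminal fragment binds IgG mainly through Fc, probably at or near the protein A site, with no evidence of binding near the protein L site. We can't assign contact residues, because a bulky competitor can obstruct neighbouring surfaces, or call the remaining 0.3 Fab binding, because competition may be incomplete. Direct binding to purified Fc versus Fab would confirm the assignment.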